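**Checking CellRanger cell calls before SoupX correction**

**What goes wrong with default cell calling?**

In whole-cell 10x 3′ libraries from fly pupal leg tissue, CellRanger v7 routinely calls more cells than loading predicts. In some libraries, counting these surplus low-UMI barcodes as cells raises SoupX's contamination estimate. Expect that the rise can be severalfold, though that size rests on a single library. Whole-cell estimates usually fall within 0–10%, and an overestimate makes SoupX subtract too many counts.

Whether this happens in other tissues, nuclei or other CellRanger versions is not established.

**Are the surplus barcodes just empty droplets?**

A histogram of log UMIs per barcode shows two peaks. Low-peak barcodes generally cluster on their own, often between related clusters on a UMAP. They may be empty droplets or damaged cells, but this has not been shown. They could include real RNA-poor cells, which a cap would discard, so a lower estimate alone does not justify removing them. Nor is expected recovery a ceiling: barcodes passing basic quality filters can exceed it by about a third.

**How do I check my library?**

Run SoupX on default calls and top-ranked barcodes at several cutoffs near expected recovery. If estimates fall to a plateau, cap, unless dropped barcodes have distinct markers; then first try keeping them and estimating from confident cells. If always low, SoupX needs no cap. If always high, investigate real contamination or marker choice. If you cannot check, cap as below.

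**How do I set the cap?**

Rerun `cellranger count` with `--force-cells` at or modestly above expected recovery. In an affected library, expect a stable, more plausible estimate, though its match to true contamination is not established.

The following settings and filters are workable, but not proven better than others.

1. Start about 20% above expected recovery, using `--force-cells=12000` for 10,000 expected cells.
2. Replot the histogram. The low peak should shrink but remain visible. If it vanishes, raise the cap, for example to 14,000.
3. Remove the remaining low peak with a UMI threshold chosen for that library, such as the trough between the peaks.
4. Apply your usual quality filters. For this tissue, remove cells with fewer than 450 genes or more than 10% mitochondrial reads.

Decide separately for each library, and inspect any low peak whether or not you cap. Skip the cap where the estimate is already low and stable, and cap where surplus barcodes raise it and lack markers of their own.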